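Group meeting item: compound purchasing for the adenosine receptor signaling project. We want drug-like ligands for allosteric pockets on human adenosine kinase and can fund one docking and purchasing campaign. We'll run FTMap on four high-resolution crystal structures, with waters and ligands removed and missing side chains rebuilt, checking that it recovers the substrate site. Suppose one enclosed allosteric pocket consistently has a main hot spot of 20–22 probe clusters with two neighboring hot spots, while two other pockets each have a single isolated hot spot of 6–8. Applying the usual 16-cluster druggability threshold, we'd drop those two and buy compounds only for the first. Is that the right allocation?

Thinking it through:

Could the strong pocket be an artifact? Missing side chains can create false cavities, but you are rebuilding them. A quirk of one crystal is unlikely to recur across four structures. Removing waters can expose sites that are costly to empty, but that is normal FTMap practice. Does enclosure inflate the score? It can favor probes, but it also helps real ligands bind. Two neighboring hot spots give a drug-sized molecule room to gain affinity. That is the arrangement I would want.

Could the weak pockets be better than they look? Adenosine kinase closes a lid over its substrate, so conformation matters. A cryptic pocket might be shut in all four structures. But nothing here points to that at either site. Docking into those same coordinates wouldn't exploit an unseen opening anyway.

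Might the substrate site be drawing probes away? FTMap keeps a limited number of clusters, so sites do compete. Yet the first pocket reaches 20 to 22 under the same competition. The other two are far below 16, and both lack neighbors. A modest undercount wouldn't change their rank.

Is the threshold being used outside its range? I would hesitate over a shallow membrane-facing site, or if you wanted covalent ligands or macrocycles. But the target here is a soluble enzyme, even though the project concerns receptor signaling. You want conventional drug-like compounds, which is what the threshold addresses. Recovering the substrate site gives a sensible check on preparation.

Does a good score promise allosteric modulation? No. It predicts the capacity to bind, and your assays will have to establish function. That uncertainty applies to all three pockets, so it doesn't favor splitting the budget.

Yes, I think this is the right allocation, and I'm fairly confident given those results. Go ahead with docking and purchasing for the first pocket.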